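What does leaving something out really test? Streptomyces bacteria given a second antibiotic gene cluster can outproduce their parent, apparently through copy number. But simply moving one copy to the new site can match that gain, possibly through better expression there.

Omitting antibodies from a cell-staining control is equally uninformative about mast cells, which bind antibodies indiscriminately and pass for other cell types. An irrelevant antibody reveals this. Both problems call for a control that keeps the addition but loses the property under test.

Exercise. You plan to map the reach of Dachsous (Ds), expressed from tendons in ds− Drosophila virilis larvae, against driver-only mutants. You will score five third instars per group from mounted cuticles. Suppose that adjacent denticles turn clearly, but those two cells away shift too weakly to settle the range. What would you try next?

Solution. Here too the control lacks the whole addition, so any side effect counts as signal. Ds expression, like the inserted cluster or the antibody, may act outside its intended route. More larvae alone could merely make a false extra cell of range statistically convincing.

In D. melanogaster, distant rows show unexplained shifts even without Fat, the partner that Ds needs for signalling. Check for this in D. virilis by driving the same construct in ft− larvae, alongside driver-only ft− larvae. For each row, calculate (experiment − its baseline) − (control − its baseline), with a confidence interval across larvae. Accept only a remaining shift toward the source.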